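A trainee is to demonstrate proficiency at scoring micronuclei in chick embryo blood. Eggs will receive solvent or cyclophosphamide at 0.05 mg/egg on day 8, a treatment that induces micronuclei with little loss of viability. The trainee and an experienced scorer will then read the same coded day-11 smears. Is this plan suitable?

**When can day-8 dosing mislead?** It can miss a genotoxin when strong toxicity occurs below roughly 1 mg/egg with no rise in micronuclei. That pattern calls for fresh range-finding and a single day-9 dose before a negative verdict.

**Does that apply to these eggs?** It does not. This cyclophosphamide dose produces micronuclei without marked toxicity, and no unknown compound is being classified.

**How should the exercise proceed?** Keep day-8 dosing and day-11 sampling. Judge the trainee on separating treated from control smears and agreeing with the experienced scorer.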